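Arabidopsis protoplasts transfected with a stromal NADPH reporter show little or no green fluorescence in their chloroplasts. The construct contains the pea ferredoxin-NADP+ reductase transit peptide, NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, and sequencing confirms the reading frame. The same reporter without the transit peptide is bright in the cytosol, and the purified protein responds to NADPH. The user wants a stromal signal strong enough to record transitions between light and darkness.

Shorten the linker to 30 residues before trying another transit peptide or linker composition. A long flexible linker can block accumulation in organelles even when the sensor works in vitro and in the cytosol. Keep the pea transit peptide, and image the short and original versions together against a chloroplast marker. Expect the shorter one to localize and keep its NADPH response, but confirm both, because missing fluorescence can also reflect poor expression or degradation. The evidence covers only this sensor, so 30 residues is not a universal limit.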